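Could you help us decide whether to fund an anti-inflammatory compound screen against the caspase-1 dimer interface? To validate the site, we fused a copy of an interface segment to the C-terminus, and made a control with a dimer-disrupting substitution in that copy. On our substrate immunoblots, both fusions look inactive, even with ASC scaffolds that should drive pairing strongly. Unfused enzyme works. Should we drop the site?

Make a scrambled-tail control before deciding. Leave the linker and composition unchanged, but put the contact residues out of alignment. Your mutant segment is concentrated beside an intact interface and may still shut it completely. ASC need not dislodge it, since promoting partner binding may promote tail binding too.

Run unfused, native-tail and scrambled enzymes at equal concentrations with your ASC and buffer. If only the native tail inhibits, keep the site as a candidate. If the scramble also inhibits, try another and linker alone. Precedent is slim, so let this comparison decide.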